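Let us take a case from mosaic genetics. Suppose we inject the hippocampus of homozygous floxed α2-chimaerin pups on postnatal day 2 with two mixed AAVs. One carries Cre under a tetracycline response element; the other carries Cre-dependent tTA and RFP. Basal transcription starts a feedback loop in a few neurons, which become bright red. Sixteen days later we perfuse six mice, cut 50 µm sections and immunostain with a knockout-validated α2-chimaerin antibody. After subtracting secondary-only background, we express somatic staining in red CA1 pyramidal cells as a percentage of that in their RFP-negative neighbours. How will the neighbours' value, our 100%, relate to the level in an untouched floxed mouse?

Using unlabelled neighbours as a reference assumes that they remain genetically intact. This sparse-labelling strategy was developed with electroporated plasmids, which reach a minority of neurons and tend to enter together, leaving most neighbours with no Cre construct. AAV can instead transduce much of CA1, the two vectors enter independently, and their terminal repeats can add basal transcription. An RFP-negative cell may therefore carry Cre, and any deletion there would lower the reference.

The question is how often a cell could lose the gene without turning red. In a co-transduced cell, Cre has both chromosomal and vector targets, and activating even one vector copy can supply tTA and start the loop. Widespread Cre activity sufficient to delete the gene should therefore produce widespread red labelling, whereas only a few cells light up. Cells receiving only the Cre vector escape that test, but they also lack amplification, and with mixed vectors they should mostly lie where copy numbers and leak are low. Lowering the neighbours' mean by 20% would require roughly 40% of them to lose one allele, or 20% to lose both, early enough for existing protein to decay. That is unlikely unless the reporter vector transduces poorly or recombines much less readily than the locus.

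A second possibility is that injection injury or loss of α2-chimaerin in red cells changes expression nearby. However, the protein is intracellular, the mutant cells are sparse, and sixteen days have passed, so little effect is expected away from the needle track.

The neighbours should therefore have approximately the same level as an untouched floxed mouse, making them a reasonable 100% reference. Occasional unlabelled recombinants could lower it slightly, which would modestly understate the loss in red cells. Uninjected floxed littermate sections stained in parallel would confirm the equivalence directly.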